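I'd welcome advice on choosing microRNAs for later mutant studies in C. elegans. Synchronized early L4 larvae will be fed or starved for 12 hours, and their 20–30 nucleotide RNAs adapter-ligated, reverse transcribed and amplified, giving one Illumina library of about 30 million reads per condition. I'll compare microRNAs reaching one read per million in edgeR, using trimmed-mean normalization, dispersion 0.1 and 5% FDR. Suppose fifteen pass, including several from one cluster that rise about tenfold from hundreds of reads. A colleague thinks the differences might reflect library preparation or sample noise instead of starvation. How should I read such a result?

The edgeR method was developed for gene expression counts, and normally relies on replicates to estimate variation and on a largely unchanged majority of features for normalization. Here the variation is assumed, so the question is whether that assumption is generous enough. A dispersion of 0.1 allows about 32% variation per library, which is reasonable for pools of synchronized, isogenic worms. At hundreds of reads, counting noise adds little, and a tenfold difference lies roughly five standard errors from zero. Dispersion would have to be several times larger to make that unremarkable, although borderline hits would disappear sooner.

Small RNA libraries also differ from mRNA libraries in having strong ligation biases and a few dominant species. However, ligation bias depends on sequence and largely cancels when the same microRNA is compared between identically prepared libraries. Trimming limits the influence of dominant species, and a hundred or more measurable microRNAs should provide adequate scaling. Neither effect readily lifts several different sequences from one cluster tenfold, whereas shared transcription does.

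Cluster members do share a precursor and the same worm samples, so they represent one biological event. That event could involve developmental stage, because fed larvae approach adulthood in 12 hours while starved larvae lag or arrest.

The large cluster rise is therefore most likely a real difference between starved and fed worms, and a sound basis for choosing mutants. The nominal 5% FDR is approximate, and hits with small changes or few reads are tentative. The cluster should come first, with qPCR on fresh cultures, including starting L4 larvae to separate induction from developmental delay, before extensive genetics.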